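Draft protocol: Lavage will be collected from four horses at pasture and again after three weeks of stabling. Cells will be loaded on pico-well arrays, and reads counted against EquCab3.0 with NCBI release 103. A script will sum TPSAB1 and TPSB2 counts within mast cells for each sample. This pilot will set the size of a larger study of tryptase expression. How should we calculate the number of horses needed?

Comments: The whole calculation rests on rows fetched by name from an imperfectly annotated genome. If a locus has been given some other gene's symbol, its measurements survive, but a script requesting the proper name never sees them. Replication cannot help, because every sample inherits the same label.

Here, tryptase seems to be filed under RET. Your script would probably return missing values or zeros, which could be mistaken for dropout. You might then buy deeper sequencing or abandon a measurable endpoint. Establish which row holds tryptase before estimating its variance.

1. Identify mast cells independently with MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Order their markers by fold change and inspect unexpected names, especially RET.
3. Retrieve that entry's protein from your reference. Tryptase has about 275 residues and genuine RET about 1,100. Confirm close alignment with human tryptases, including the catalytic histidine, aspartate and serine.
4. Run `VlnPlot(obj, features = "RET")`. The signal should fall in the cluster expressing MS4A2 and FCER1A.
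5. If both checks pass, point the script at that row and record the endpoint as "tryptase (annotated as RET)".
6. Normalise the summed counts, calculate each horse's log change, and use the spread of those changes in a paired power calculation, allowing generously for the pilot's small size.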